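Warm a solution of Triton X-114 and it separates into two layers, with lipid-anchored proteins collecting in the detergent. Clumped proteins partly fail to follow, probably because their anchors are tucked inside. Guanidine unfolds them and lets them cross.

The bacterial glycolipid lipoarabinomannan is also under-reported in its native form. Sandwich antibody assays detect it better once its esters are removed, probably because these obstruct recognition. In both cases, something present seems to be out of reach.

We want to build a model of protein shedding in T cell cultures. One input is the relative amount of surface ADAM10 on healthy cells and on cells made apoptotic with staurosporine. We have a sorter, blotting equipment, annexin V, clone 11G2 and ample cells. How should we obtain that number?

The ratio spans two states of a surface, so a probe needing access to one spot may undercount in one of them.

- **The hidden feature:** the anchor or sugar site corresponds to the 11G2 epitope.
- **The probable screen:** the clump or ester corresponds to a membrane exposing phosphatidylserine.
- **The error:** the model could assign dying cells too little enzyme.

Do not take the ratio from 11G2 alone, which scarcely stains apoptotic T cells despite their increased ADAM10-dependent shedding. Denaturing avoids the obstruction but erases location, so label first. Sort intact cells by annexin V and treat equal numbers with membrane-impermeant biotin on ice. Quench, lyse, collect with streptavidin and immunoblot under denaturing conditions. Use the ratio of mature ADAM10 bands, provided that no-biotin and cytosolic-protein controls are clean.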